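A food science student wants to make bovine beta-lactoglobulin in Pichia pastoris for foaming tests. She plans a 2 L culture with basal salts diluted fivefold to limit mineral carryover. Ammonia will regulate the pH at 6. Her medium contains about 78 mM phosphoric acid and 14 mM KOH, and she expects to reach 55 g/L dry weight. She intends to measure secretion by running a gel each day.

**Question 1. How much nitrogen does she start with, and can she rely on the controller for the rest?**

At pH 5.5 to 6, with everything in mM, ammonium ≈ 1.1 × phosphoric acid − KOH + ammonium from added salts. She has 1.1 × 78 − 14, or about 70 mM. That corresponds to roughly 12 g/L of dry cells, far below her target. The controller delivers ammonia only when the pH falls, so it does not guarantee a reserve.

**Question 2. How should she make the medium, and why must she act before inoculation?**

For 2 L, she combines 10.6 mL of 85% phosphoric acid, 0.4 g calcium sulfate, 7 g potassium sulfate, 5.6 g magnesium sulfate heptahydrate and 1.6 g KOH with her normal glycerol and trace salts. Crucially, she adds **10 g ammonium chloride, or 5 g/L**, before raising the pH with ammonia. Without it, proteolysis can erupt and eliminate the product between one day's gel and the next. No later addition restores degraded protein. Ammonium sulfate at 6 to 7 g/L offers similar nitrogen but would need testing.

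**Question 3. How should she verify the result and handle the harvest?**

The evidence is narrow, and protease release by starving cells is only a plausible explanation, so she needs a pilot. Starting at the glycerol feed, she measures ammonium and stores supernatant every few hours, supplementing early if exhaustion approaches. She uses reducing gels to expose cleavage hidden by disulfides. A band that appears and later disappears signals degradation.

She harvests when intact protein is most abundant. Persistent breakdown despite ample ammonium calls for trying shorter induction and less biomass. Before any ion exchange, she dilutes or diafilters, since the supplement contributes about 12 mS/cm initially. She cuts the dose only if a comparison run confirms intact product.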